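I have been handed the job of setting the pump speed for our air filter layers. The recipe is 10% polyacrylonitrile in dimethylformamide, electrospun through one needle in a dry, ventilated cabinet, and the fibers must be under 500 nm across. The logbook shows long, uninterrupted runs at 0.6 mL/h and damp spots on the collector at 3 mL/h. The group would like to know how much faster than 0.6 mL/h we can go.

The usual approach is to raise the feed in small steps and stop when spinning goes bad, and its flaw is that it cannot reveal a stable range beyond the bad one. I should decide whether that matters here.

It matters for ethyl cellulose in ethanol and water. That solution clogs at slow feeds and worsens around 10 mL/h, yet it can jet steadily at 100–150 mL/h, giving porous fibers several micrometers wide. Probably the flow keeps the tip from drying, and the escaping ethanol leaves a watery mixture in which the polymer precipitates.

My solvent is dimethylformamide, which boils at about 153 °C. There is no volatile component to flash off, and the long runs tell me that I have no crust to outrun. Damp spots therefore mean that the jet already carries more solvent than it can shed. The ordinary search is right, and I will do it this way.

1. I will check the extraction and collector ground, then hold voltage, distance, temperature, and humidity at the logbook settings.
2. I will run 0.6, 1.0, 1.5, 2.0, and 2.5 mL/h, letting the jet settle each time and stopping when dripping or wetting persists.
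3. At each rate, I will collect on preweighed foil for a recorded time, long enough to give a reliable mass.
4. After vacuum drying, I will weigh the mats and compute yield as dry mass / (feed rate × time × polymer mass per solution volume).
5. I will measure diameters in several electron microscope fields and look for beads and merged crossings.
6. I will take the fastest rate that gives separate, smooth fibers below 500 nm and confirm it with a fresh solution.

If the repeat is marginal, I will drop back one step and record that as our working rate.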